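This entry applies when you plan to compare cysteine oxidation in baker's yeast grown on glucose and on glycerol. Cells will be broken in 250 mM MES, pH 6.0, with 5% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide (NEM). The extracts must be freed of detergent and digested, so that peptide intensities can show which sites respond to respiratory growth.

Most people would neutralize before SP3, the ethanol-driven cleanup on carboxylate magnetic beads. Albumin and mouse lysate bind well from pH 6.0 MES with these detergents, so start without that extra step and confirm with one yeast aliquot.

1. Shear the DNA to reduce viscosity, then incubate at 55 °C for 30 minutes to block thiols.
2. Mix 200 µg of protein in 200 µl, still at pH 6.0, with 40 µl of beads (50 µg/µl) and 400 µl of absolute ethanol to induce capture.
3. Separate magnetically and save the supernatant, because it holds whatever escaped.
4. Dry a portion and run it on a gel beside 10%, 20% and 100% of the equivalent input. Match the buffers so the lanes are comparable.
5. If more than about a fifth is unbound, first try pH 7–8 on an aliquot after NEM blocking, then check ethanol fraction, bead amount and shearing.
6. Otherwise, capture every extract at pH 6.0, wash twice with 80% ethanol to remove detergent, and digest in 50 mM HEPES, pH 7.7, which suits trypsin and Lys-C.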